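At the Drosophila larval neuromuscular junction, larvae carrying only a muscle Gal4 driver have smaller miniature potentials (mEPSPs) and higher quantal content than wild type, while evoked potentials (EPSPs) stay nearly normal. After rearing at 30°C, expect mEPSPs about 35–40% smaller and quantal content about 50% higher. At 25°C, expect about a quarter smaller and a third higher.

Driver and driverless controls are therefore different baselines. Comparing only with wild type credits your transgene with the offset. Requiring quantal content to differ from both controls can discard a real hit, because a junction that fails to compensate for small mEPSPs can have wild-type quantal content, even with an EPSP under half normal.

One possible explanation is that Gal4 shrinks quantal size and the neuron releases more in response. Stock background could also shrink mEPSPs, raising quantal content, which is calculated as mean EPSP divided by mean mEPSP.

Warm rearing adds a second problem. With a Gal4-driven dominant-negative glutamate receptor, homeostatic compensation relative to wild type is complete at 25°C, partial at 29°C and lost at 30°C. Heat and receptor impairment together may exceed the synapse's capacity, but stronger transgene expression could also explain this. Impairments aren't interchangeable: GluRIIA deletion larvae still compensate partly at 30–31°C.

**What to do**

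1. Rear wild type, heterozygous driver controls and experimental larvae at the same temperature. Check transgene-only larvae against wild type, and give RNAi driver controls a neutral hairpin.
2. Compare driver with wild type to measure your offset, then test the transgene against the driver.
3. Read quantal content alongside both amplitudes. If mEPSPs fall below the driver's, full compensation leaves the EPSP unchanged. If they match the driver's but quantal content drops, consider both lost compensation and reduced baseline release.
4. Rear at 25°C if expression suffices. With the dominant negative, this avoids losing about a third of the EPSP at 29°C.
5. Retest warm-reared failures at 25°C, verifying expression or knockdown, since cooling weakens Gal4 activity. Persistence argues against heat, while recovery could reflect less heat or less expression.

**Limits**

The offset holds in muscle 6 at 0.5 mM calcium, with MHC-Gal4 at 25, 29 and 30°C and BG57-Gal4 at 30°C. On limited evidence, it is absent while Gal80 represses the driver. It isn't established for other drivers or backcrossed stocks, nor is the warm failure for RNAi, so check there too.

Blame your gene for failed compensation only when the defect holds against the driver control, and the same receptor impairment alone is compensated at that temperature.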